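Dear colleague,

A rat that scores zero seconds on a rotating rod after spinal injury looks incapable of balancing. Often it simply hasn't tried. The score requires willingness as well as ability, so it understates recovery unless attempts are recorded separately. Any test with a second requirement can hide the very capacity it was meant to measure.

That brings me to your proposal.

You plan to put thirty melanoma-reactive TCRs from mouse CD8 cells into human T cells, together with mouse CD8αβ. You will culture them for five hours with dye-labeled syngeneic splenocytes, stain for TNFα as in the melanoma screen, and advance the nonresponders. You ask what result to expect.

Think of recognition as the rat's ability, and of making cytokine as its willingness to perform. A T cell chooses nothing, of course, and the likely obstacle is that normal cells offer less antigen than tumors. Expect a list that may look cleaner than it is, with self-reactive receptors among those you advance. I can't tell you how many, because the evidence is thin.

Retrying may coax a rat, but you need another measurement. Receptors that give good TNFα against tumor can give almost none against splenocytes while plainly degranulating. Make the degranulation marker CD107a your primary readout, with its antibody present from the start and brefeldin A plus monensin added an hour later. Keep TNFα alongside it, and provisionally advance a receptor only when both are negative and your controls work.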